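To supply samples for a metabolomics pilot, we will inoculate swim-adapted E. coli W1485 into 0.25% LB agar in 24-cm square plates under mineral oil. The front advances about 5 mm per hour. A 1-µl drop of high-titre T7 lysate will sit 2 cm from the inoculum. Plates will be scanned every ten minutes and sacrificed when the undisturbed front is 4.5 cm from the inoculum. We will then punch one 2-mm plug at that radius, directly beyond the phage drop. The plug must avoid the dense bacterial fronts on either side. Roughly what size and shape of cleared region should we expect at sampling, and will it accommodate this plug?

The front reaches the drop after about four hours of migration and the sampling radius five hours later. A 1-µl drop covers roughly 2 to 3 mm. Free T7 diffuses only about a millimetre or less over this period, so diffusion alone would leave a small hole far short of the plug.

However, cells crossing the drop differ from their neighbours in carrying phage. Infected cells can keep swimming for part of the interval before lysis, and their progeny phage infect others within the moving front. Five hours allows many T7 cycles in these growing hosts. Infection should therefore travel outward with the front, leaving a cleared sector. Radial projection alone widens the drop by 4.5/2, giving about 5 to 7 mm at the sampling radius. Sideways swimming and reinfection should broaden this, plausibly to 1 to 2 cm.

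The main challenge is whether the flanks close the gap, as they would behind an inert obstacle. Unused nutrients attract cells inward, but those cells meet amplified phage and lyse, which opposes closure. Resistant mutants could eventually refill the sector, although five hours is short for rare cells to rebuild a dense front. Oil limits oxygen along both infected and undisturbed paths, but cells sustaining the stated advance should also support T7. F-mediated exclusion would matter in an F-positive W1485 stock, so the forecast assumes that this line is the T7-sensitive host the design intends.

Expect a cleared wedge beginning near the drop and opening outward over about 2.5 cm, roughly 1 to 2 cm wide at the sampling radius. A centred 2-mm plug should fit with several millimetres to spare on each side, so sample as planned. Confidence is good for the shape and fit, and moderate for the exact width.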